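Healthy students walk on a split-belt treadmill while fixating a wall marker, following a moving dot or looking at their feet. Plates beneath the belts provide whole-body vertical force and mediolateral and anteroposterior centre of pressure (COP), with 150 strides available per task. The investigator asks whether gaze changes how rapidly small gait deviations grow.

Start with two nearly identical states from different cycles of a delay-embedded signal. While their distance grows roughly exponentially, d(t) ≈ d(0)exp(λt). Averaging natural logarithms over pairs gives y(t) ≈ y(0) + λt, with t in strides.

Walking is bounded, so separation eventually saturates. If the available height is R = max(y) − y(0), the rise lasts roughly R/λ. Waveform period alone fixes neither quantity. By eye, vertical force bends near 0.5–0.75 stride, mediolateral COP near 1.5–2 strides, and anteroposterior COP later, despite repeating every step. Drift along the belt might explain that delay, but this is untested.

It follows that a common step or stride window measures unlike portions of these curves. To cover matching portions, set the endpoints by height. Changing units adds a constant to y, so measure height from y(0). Trimming a tenth from each end gives the first crossings of y(0) + 0.1R and y(0) + 0.9R. The least-squares slope between them estimates λ.

Those fractions are a convention, so test nearby values. The argument also requires rapid growth to supply most of R, which you should confirm by plotting through the plateau.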